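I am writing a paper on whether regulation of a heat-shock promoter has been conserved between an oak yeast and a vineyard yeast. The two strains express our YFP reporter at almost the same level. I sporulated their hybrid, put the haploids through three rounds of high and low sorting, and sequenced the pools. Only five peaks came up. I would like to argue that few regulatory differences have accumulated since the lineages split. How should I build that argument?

Your argument depends on the locus count, and five could be a serious undercount. Similar parents may carry many compensating differences. Where these are linked, a single meiosis leaves them canceling each other, and your three sorts mostly reinforced blocks with a net effect.

Return to unsorted spores and put your time into recombination. Mate them randomly in bulk and sporulate, then repeat, keeping numbers high and applying no selection. This should improve both detection and resolution. From over a million haploids of one mating type, take about 100,000 per 5% tail of size-corrected YFP. Match your earlier sorting and sequencing depth if you can, and include controls from before and after a fluorescence-blind sort.

Keep the sign of the allele-frequency difference when smoothing, so that adjacent opposite peaks stay separate. Reproducible new pairs in formerly flat regions would suggest compensated divergence.

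Experience elsewhere is mixed, and the evidence for cancellation is indirect, so compare both maps at the same false discovery rate. Report either count as a lower bound.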